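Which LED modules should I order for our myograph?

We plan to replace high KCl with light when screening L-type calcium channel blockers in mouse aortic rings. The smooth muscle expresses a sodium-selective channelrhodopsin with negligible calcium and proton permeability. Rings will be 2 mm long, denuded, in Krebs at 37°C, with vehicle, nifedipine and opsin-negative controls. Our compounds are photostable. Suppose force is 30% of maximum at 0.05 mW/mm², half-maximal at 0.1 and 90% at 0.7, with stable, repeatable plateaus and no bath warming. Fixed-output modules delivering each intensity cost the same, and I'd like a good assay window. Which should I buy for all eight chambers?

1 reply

The usual argument for half-maximal stimulation is that a strong agonist can outcompete an inhibitor. Here, though, light acts on the opsin while your compounds act downstream on the calcium channel, so there is no such competition. A saturating stimulus could still hide partial block behind spare calcium entry, but 90% is short of the ceiling and comparable in purpose to the high KCl you are replacing. Stronger depolarisation also tends to favour binding of many L-type blockers.

Uniformity matters across eight chambers. Near 0.1 mW/mm², halving the light drops force from 50% to 30%, so differences in ring position, bubbles or opsin expression will show up as noise. Near 0.7 the curve is much flatter, and you have 1.8 times as much force to inhibit. Heating and fatigue might have offset that advantage, but your unchanged bath temperature and repeatable plateaus answer both.

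The sodium entering through the opsin has to go somewhere. If it outran the sodium pump, it could drive calcium in through reverse sodium-calcium exchange, producing force that bypasses L-type channels. Progressive loading would probably make successive responses drift, however, and yours don't. Your planned nifedipine control will expose any resistant component, so this calls for no extra experiment.

Nifedipine itself deserves a thought, if your statement about photostability covers only the test compounds. Ultraviolet and short blue wavelengths convert it into a much less active product, and the drug in the bath is illuminated along with the ring. Its absorption is weak at typical channelrhodopsin wavelengths, so this is a risk that depends on spectrum and exposure, and it would appear as force creeping back under light. It is a poor reason to sacrifice signal in every chamber.

Order the 0.7 mW/mm² modules for all eight. If the nifedipine block fades during illumination, switch that control to a more photostable blocker such as verapamil. I'm quite sure the brightest option will give you the best window.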